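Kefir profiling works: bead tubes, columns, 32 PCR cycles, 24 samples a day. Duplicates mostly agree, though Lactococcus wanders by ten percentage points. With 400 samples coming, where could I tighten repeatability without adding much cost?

I would tighten bead beating first, because Lactococcus is hard to lyse, and then cut the PCR cycles.

- Homogenise the kefir thoroughly before taking a fixed amount, since cells cling to curd.
- Keep bead load, beating time and tube number constant, and compare your current time with double that.
- Normalise template and try 25 cycles, which is usually plenty for kefir.
- Randomise samples across days, including a blank and a frozen aliquot of one pooled kefir in each batch.

To locate the scatter, extract one kefir six times and amplify each extract once, then amplify one extract six times. If only the separate extractions disagree, work on mixing and lysis; if both sets scatter similarly, work on PCR. Fix the protocol before starting the 400.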